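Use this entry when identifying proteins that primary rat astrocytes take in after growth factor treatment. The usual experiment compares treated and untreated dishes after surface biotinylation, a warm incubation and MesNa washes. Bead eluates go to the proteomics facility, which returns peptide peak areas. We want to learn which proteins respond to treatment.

A quick ratio would count unstripped surface protein as cargo, distorting the treatment effect.

1. Measure your own background, because labs get different residuals. Relative to unstripped cells, never-warmed, stripped cells give r, and the extra signal after warming gives f.
2. Calculate r(1 − f) / [f + r(1 − f)], the contaminating share. Skip steps 3–5 if it is negligible for your proteins.
3. After stripping and iodoacetamide quenching, apply 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes on ice. Cells must be intact so that internal biotin stays protected.
4. Wash five times before lysing, since stray streptavidin would hide real cargo.
5. Validate the dose, since this block rests on limited evidence. Cold controls should resemble unlabeled astrocytes, and warmed cells should retain intracellular staining.
6. Process never-warmed dishes identically and subtract their areas peptide by peptide before forming ratios. Signals near that background are unreliable.
7. Measure each condition's surface pool, because higher abundance can resemble faster uptake.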